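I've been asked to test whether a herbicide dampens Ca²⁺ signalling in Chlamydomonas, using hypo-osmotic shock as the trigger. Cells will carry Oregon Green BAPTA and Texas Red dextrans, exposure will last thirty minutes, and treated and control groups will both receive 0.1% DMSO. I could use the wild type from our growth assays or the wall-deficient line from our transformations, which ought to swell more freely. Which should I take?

The solvent is the obvious worry, but both groups get the same amount, so it won't separate them. I'm less comfortable with the argument for the mutant, which assumes that taking a part away removes a restraint and changes nothing else. A structure that bears a force may also help detect it, and a line that lives without it may have changed in other ways. The supposedly sensitized cell could turn out to be deaf.

Here that structure is the wall, and the known behaviour runs against the swelling argument. Most walled cells spike after a strong hypo-osmotic shock, whereas wall-deficient ones stay flat. Lost wall-membrane contacts might explain it, though the evidence is thin and the cause unproven. With salt the mutant can be the more sensitive, so a reputation for osmosensitivity tells me nothing. If my untreated cells didn't spike, the herbicide would have nothing to suppress, and I could pass a real inhibitor as harmless.

I'll take the walled wild type. After two hours of recovery from loading, I'll pick motile cells, expose them, and switch rapidly from buffer with about 300 µM free Ca²⁺ to deionized water with 50 µM CaCl₂, since twofold dilution is too mild. I'll record at four frames per second. Spikes average only about 6% with these dyes, so in both groups I'll count green/red ratios more than 3% above baseline for at least two consecutive frames.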